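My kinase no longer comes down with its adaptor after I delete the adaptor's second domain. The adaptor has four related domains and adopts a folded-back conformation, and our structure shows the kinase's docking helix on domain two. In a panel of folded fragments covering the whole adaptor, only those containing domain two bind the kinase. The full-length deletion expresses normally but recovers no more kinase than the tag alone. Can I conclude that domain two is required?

Yes. The time to worry is when a folded-back protein has several domains able to recognise the same motif. Removing one can then unmask the others, sometimes raising recovery above a deceptively weak wild-type signal. Your fragments have already presented the other regions free of that masking, and none bound. With a unique site, even a deletion that opens the adaptor has no alternative site to reveal, so loss of binding is the expected outcome.

Complete the standard comparison. Run wild-type, deletion and tag alone in at least three independent experiments, keep kinase input equal, and divide recovered kinase by captured adaptor. Describe the deletion as being at background, since a fold change calculated from such a small signal is unstable.

Then replace the docking helix's most buried hydrophobic residues with alanine and test that kinase against the intact adaptor. If binding disappears there too, you have support from both sides for the interface in your structure, and can report that domain two is the required docking site.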